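When does a positive signal stop identifying its source? In adult mouse brain, sorting everything that binds the astrocyte antibody ACSA-2 also captures neuronal and vascular RNA. Weakly stained events carry it, possibly because pieces of astrocyte adhere to other cells or fragments.

In short bowel syndrome, a vote among stool genes for bacterial bile acid conversion declares the capacity present where its products are scarce. Related genes from other bacteria probably cast the votes. Both methods count whatever shares the sign, so more sampling would only repeat the error.

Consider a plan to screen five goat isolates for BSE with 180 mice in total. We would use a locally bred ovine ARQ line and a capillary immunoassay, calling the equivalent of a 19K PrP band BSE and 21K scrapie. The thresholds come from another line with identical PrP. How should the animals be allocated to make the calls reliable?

The peak, like the antibody or gene vote, is being trusted beyond its validation. Scrapie could supply the false positives, as it sometimes gives 19K in ARQ mice. Extra replicates would then strengthen a mistaken BSE call.

Stricter criteria help in the other two fields, but here they could lose true cases. Reference goat BSE gives some 21K brains in one ARQ line and none in another of the same sequence. Whether the local line does so needs testing.

Spread the animals across ARQ, VRQ and bovine PrP lines. Five isolates plus BSE and scrapie references allow eight mice per group. Type positive brains individually, checking the instrument against Western blots. Combine attack rate and survival into an efficiency, and flag isolates for which VRQ falls below both other lines, provided the references behave as expected.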